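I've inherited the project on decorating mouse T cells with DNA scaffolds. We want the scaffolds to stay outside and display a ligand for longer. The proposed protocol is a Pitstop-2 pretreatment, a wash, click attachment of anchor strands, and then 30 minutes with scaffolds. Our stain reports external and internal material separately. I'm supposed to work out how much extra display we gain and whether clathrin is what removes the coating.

I shouldn't promise any gain. That prediction assumes treated cells catch scaffolds as well as controls do, and inhibitor pretreatment can lower binding even with clicked anchors. The scaffolds arrive from the medium, so there is no fixed stock that must remain outside when less goes in. My working prediction is that both signals drop, with the size of the surface drop unknown.

First I'll titrate the drug against viability and binding, keeping buffer and order constant. A fluorescent complementary strand will tell me whether anchor loading changes.

Then I'll subtract background and divide each per-cell signal by its own vehicle value. The surface ratio answers the display question directly. For clathrin to be a candidate, I need the internal ratio to be clearly smaller still. Since uptake isn't proportional to binding, I'll also dilute scaffolds on vehicle cells and compare internal signal at matching surface signal.

The evidence behind my prediction is slim and comes from another cell type. Measuring binding at 4 °C should show whether it applies to ours.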